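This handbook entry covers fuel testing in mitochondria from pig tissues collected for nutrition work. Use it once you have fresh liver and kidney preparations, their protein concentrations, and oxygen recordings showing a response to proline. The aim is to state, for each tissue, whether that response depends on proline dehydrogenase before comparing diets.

An oxygen trace slows after an inhibitor only when the target contributes and the compound actually blocks it in that preparation. In mouse mitochondria, 10 mM S-5-oxo curbs proline respiration in liver but hardly alters it in kidney, while tetrahydro-2-furoic acid (THFA) curbs both. This pattern has limited support, and pig tissues require separate validation.

1. Supply only 5 mM proline and 2 mM ADP, because additional fuels mask or amplify proline's contribution.
2. Use THFA first, at 2, 5 and 10 mM, because S-5-oxo alone can conceal the enzyme entirely. Keep proline fixed, since it competes with the inhibitor.
3. Accompany any S-5-oxo run with mouse liver mitochondria, to distinguish a bad stock from an unresponsive tissue.
4. Assay each tissue after alamethicin permeabilization, at matched inhibitor doses, to confirm that the enzyme is blocked. Develop the product with 2-aminobenzaldehyde and read against a proline-free blank. Its concentration in mM is A440/(2.58 × path length in cm).
5. Record dependence when THFA reduces both respiration and product formation. Never record independence from S-5-oxo resistance alone, because the enzyme may simply have escaped inhibition.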